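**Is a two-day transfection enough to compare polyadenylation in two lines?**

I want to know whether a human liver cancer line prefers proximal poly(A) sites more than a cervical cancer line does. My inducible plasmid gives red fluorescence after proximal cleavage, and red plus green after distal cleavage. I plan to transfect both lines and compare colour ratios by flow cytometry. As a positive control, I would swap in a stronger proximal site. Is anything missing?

**Best answer**

Change how you deliver the reporter. In HepG2 and HeLa, transient transfection shrinks the apparent difference in site choice, and you should plan for that with cancer lines like yours. Your positive control will not warn you, because transient reporters still distinguish strong sites from weak ones within each line. Integration with piggyBac gives a clearer gap, pointing the same way as endogenous genes.

Clone the cassette into a piggyBac vector with a resistance marker, and co-transfect it with transposase. Start selection the next day and keep it up for at least 4 days, alongside a no-transposase well. Make several independent pools per line to expose variation from insertion and selection, and include a construct lacking the proximal site in both lines.

Induce for 24 hours, then calculate log2(red/green) in live, double-positive cells. A higher number means more proximal usage. Check which line is higher against endogenous RT-qPCR ratios, without expecting the magnitudes to match.

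Keep the quick transfection for your site swap, and use integrated pools to compare the lines.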